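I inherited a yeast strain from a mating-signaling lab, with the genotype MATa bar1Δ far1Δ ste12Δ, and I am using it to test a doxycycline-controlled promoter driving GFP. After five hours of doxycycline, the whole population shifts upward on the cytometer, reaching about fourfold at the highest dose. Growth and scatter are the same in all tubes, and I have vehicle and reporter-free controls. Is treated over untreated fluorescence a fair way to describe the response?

**Best answer:** It is fair for this experiment. The similar-looking case that causes trouble is pheromone stimulation, which makes cells shmoo and can increase reporter per cell three- to fourfold in sensitized strains, whatever the promoter. That effect rises with dose and occurs in far1Δ cells too, so it calls for side scatter normalization and constitutive promoter controls. However, it requires an activated mating pathway and Ste12. You added doxycycline to a strain without Ste12, so it cannot explain your shift.

Gate single cells consistently and take the median fluorescence of each culture on a linear scale. Subtract the median of reporter-free cells given the same doxycycline dose, and then divide by the background-subtracted value for the vehicle control. Plot that ratio against concentration, with uncertainty from independent cultures. Check that the uninduced signal sits clearly above background, because every ratio depends on it.

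You can then report that doxycycline induced the reporter about fourfold at five hours, with no further correction.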